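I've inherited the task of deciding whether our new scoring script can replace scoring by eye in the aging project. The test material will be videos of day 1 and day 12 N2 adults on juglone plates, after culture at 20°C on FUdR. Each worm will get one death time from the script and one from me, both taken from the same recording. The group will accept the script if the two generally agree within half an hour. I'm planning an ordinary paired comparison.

Those two ages catch my eye, so I should think about what I'm subtracting from what. Under these conditions, juglone resistance rises to a peak around day 3, and day 1 adults die earlier than day 12 adults. That spoils any estimate of aging that uses day 1 as its only baseline. Someone after such an estimate needs to pilot several ages and stressors, particularly as results differ between labs.

My subtraction, though, is between two readings of a single death. If a young worm dies early, whether from absorbing more juglone or from having weaker defenses, it dies equally early for me and for the script. Neither age serves as a baseline for the other, and I'm making no claim about how resistance changes.

The ordinary comparison is right, then. I'll subtract my time from the script's time for each worm and calculate the mean difference and the 95% limits of agreement. I'll use the day 1 and day 12 videos as planned, and recommend the script if those limits lie within half an hour either way.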